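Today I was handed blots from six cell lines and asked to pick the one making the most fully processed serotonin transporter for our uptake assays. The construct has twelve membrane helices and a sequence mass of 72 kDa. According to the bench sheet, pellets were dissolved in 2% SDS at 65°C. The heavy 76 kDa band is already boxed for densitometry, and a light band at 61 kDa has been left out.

Multipass proteins can run below their sequence mass even when glycosylated, and SDS extraction at 65°C can convert most of the monomer into a distinct aggregate about a quarter higher. So I might be choosing a line by an artifact.

I'll extract fresh membranes overnight at 4°C with 1% dodecyl maltoside, clear them, and denature overnight in reducing SDS buffer on the bench. Matching hot SDS lysates go in adjacent lanes. If those gain 76 kDa signal and lose 61 kDa signal, the box probably surrounds aggregate. I'll rank the lines from the cold extracts, after checking their glycans.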